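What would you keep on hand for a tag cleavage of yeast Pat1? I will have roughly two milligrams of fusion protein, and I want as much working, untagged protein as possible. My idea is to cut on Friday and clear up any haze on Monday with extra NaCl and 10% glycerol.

Keep pH-matched arginine ready, and don't wait until Monday. Pat1 condensates resist NaCl and glycerol, though I can't promise that of every dose. Arginine dissolves them, more readily after an hour than after a day. On a small sample, compare an arginine series with your two additives about an hour after haze appears. Spin, check the supernatants on a gel, and test activity against never-condensed protein in the same additives. If only arginine returns active Pat1, treat your batch the day it condenses with the lowest dose that works.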